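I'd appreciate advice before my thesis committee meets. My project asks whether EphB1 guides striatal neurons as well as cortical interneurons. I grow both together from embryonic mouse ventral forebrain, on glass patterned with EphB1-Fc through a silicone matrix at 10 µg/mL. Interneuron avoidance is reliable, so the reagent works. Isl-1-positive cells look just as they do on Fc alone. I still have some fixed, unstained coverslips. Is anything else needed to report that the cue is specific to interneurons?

Yes, you need a stronger coating. Reliable avoidance shows that there is enough protein for repulsion, but a stop response may need several times as much.

Make 50 µg/mL EphB1-Fc, preclustered with 80 µg/mL fluorescent anti-human IgG, your priority at the next dissection. Seed the same suspension on 10 µg/mL with 30 µg/mL antibody, and on Fc controls matching each mixture in molarity and antibody.

After two days, count Isl-1-positive and negative somata separately, convert to cells per area, and calculate D_on/(D_on + D_off). If the striatal value climbs while controls hold near 0.5, the specificity claim fails. Live imaging can then separate stopping from attraction or adhesion.

Meanwhile, stain your spare coverslips for Isl-1 and Src phosphorylated at tyrosine 418. Dimmer phospho-Src in striatal cells on the stripes would suggest that they already sense the cue, though too weakly to halt.

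Tell your committee that the higher dose is a starting point. The threshold is poorly mapped, and you may need to titrate on your glass.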